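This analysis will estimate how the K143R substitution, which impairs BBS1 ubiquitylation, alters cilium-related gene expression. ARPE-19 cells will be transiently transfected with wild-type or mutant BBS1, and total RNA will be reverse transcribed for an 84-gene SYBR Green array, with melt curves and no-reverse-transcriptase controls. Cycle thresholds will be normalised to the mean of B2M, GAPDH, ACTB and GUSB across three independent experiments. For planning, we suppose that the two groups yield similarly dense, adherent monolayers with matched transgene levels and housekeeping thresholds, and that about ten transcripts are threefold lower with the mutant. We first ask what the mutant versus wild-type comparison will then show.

Your array measures how much amplifiable cDNA each gene contributes relative to four housekeeping genes, averaged over all harvested cells. A threefold fall corresponds to a delay of about 1.6 cycles at near-perfect efficiency, which is readily measurable for reasonably expressed transcripts. If the substitution did nothing, normalised differences would scatter around zero.

Toxicity from the mutant could also lower transcripts, since dying cells degrade RNA and sparser cultures tend to be less ciliated. To produce threefold changes, though, it would have to affect much of the culture, and you would expect detachment, reduced density or shifted housekeeping thresholds. Your matched monolayers, transgene levels and reference genes make that unlikely, and the general stress of transfection is shared by both groups.

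Primer dimers or residual DNA could add signal and hide a decrease, but your melt curves and no-reverse-transcriptase controls cover those. Untransfected cells and endogenous BBS1 could also soften the effect, but a threefold difference in the harvested RNA already includes that dilution.

You should therefore see about ten transcripts with a ΔΔCt near +1.6, or roughly 0.33 times the wild-type level, with most others near 1. It is reasonable to read that as an effect of K143R relative to equally expressed wild-type BBS1 in these cells. Whether it arises through reduced ubiquitylation and altered ciliary signalling is the follow-up question.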